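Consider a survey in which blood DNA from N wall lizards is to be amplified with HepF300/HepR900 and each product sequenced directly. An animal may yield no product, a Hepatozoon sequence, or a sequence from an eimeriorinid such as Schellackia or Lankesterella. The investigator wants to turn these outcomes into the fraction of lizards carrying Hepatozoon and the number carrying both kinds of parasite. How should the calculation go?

Start with what produces a trace. These primers amplify both groups, and direct sequencing displays the product that dominates. A doubly infected lizard can give a clean eimeriorinid read, as a few Podarcis cases show, perhaps through primer preference or unequal template amounts.

Two states therefore lead to one observation: eimeriorinid alone, and eimeriorinid with Hepatozoon. The read supports only "eimeriorinid present, Hepatozoon undetermined". Treating it as a single infection risks lowering both counts.

Separating those states requires a distinct signal for each parasite. Melt-curve qPCR with JM4_F/JM5_R supplies a Hepatozoon peak near 81°C, located with your own standard. Mixed infections add a peak roughly 1–2.5°C higher, which you verify by sequencing. Since either parasite can amplify, score by the peak, with a blank and a known positive alongside.

Next, the original PCR misses about a quarter of the Hepatozoon infections that qPCR finds in Podarcis, far more than concealed co-infections explain. It follows that all N extracts need qPCR.

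Finally, let P be the positives and U the animals still unresolved. The unresolved could all be negative or all positive, so report detected prevalence as P/N to (P+U)/N.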